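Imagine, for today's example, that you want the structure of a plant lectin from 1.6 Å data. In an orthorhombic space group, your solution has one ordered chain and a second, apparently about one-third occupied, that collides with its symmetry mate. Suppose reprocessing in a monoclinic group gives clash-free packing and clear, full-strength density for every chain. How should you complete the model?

Some of you will be thinking of a tripled cell, so let us recall what it is for. A molecule that really has one-third occupancy and overlaps its mate gives weak, superimposed density. With high resolution and an ordered copy, you can move the alternatives to different sites in a temporary supercell. REFMAC5 then separates their densities by calculating the unmeasured reflections from your model, though you learn nothing new experimentally.

Before doing that, you must exclude incorrect symmetry, and look at what the reprocessing tells us. Once the symmetry is lowered, the collision disappears and every chain is clear. The overlap came from imposing an operator that this crystal does not possess. You have nothing left to separate.

So keep the monoclinic data and run the customary twinning checks. Choose free reflections so that those related by the discarded symmetry share a flag. Build each chain at full occupancy, refine, add solvent, and validate geometry and difference density. Complete this lectin by ordinary building and deposit it in the monoclinic group.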